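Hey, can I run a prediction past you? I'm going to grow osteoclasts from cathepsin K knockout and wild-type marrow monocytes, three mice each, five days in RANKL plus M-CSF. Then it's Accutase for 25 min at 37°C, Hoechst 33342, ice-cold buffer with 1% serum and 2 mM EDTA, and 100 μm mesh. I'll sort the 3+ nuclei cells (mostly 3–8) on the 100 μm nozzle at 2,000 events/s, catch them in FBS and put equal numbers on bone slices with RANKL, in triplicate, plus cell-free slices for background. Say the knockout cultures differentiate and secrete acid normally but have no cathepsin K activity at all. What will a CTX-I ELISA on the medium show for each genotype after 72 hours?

Wild-type medium should show CTX-I well above background, while the knockout should sit at or close to your cell-free slices.

The assay detects a collagen C-telopeptide fragment that osteoclasts release through cathepsin K cleavage. Your knockout cells will still attach, acidify and dissolve mineral, but they'll leave shallow pits lined with undigested collagen. MMPs can degrade some of that, but they mainly yield the larger ICTP fragment, so they'll restore little of the CTX-I signal.

I did wonder whether sorting such big cells could leave both genotypes too damaged to resorb. That would take losing most of them, though, and osteoclasts with 3–8 nuclei round up to roughly 20–40 μm, comfortably within a 100 μm nozzle at its usual low pressure. They also land in serum and have 72 hours with RANKL, enough to reattach and get working. Some loss could trim the wild-type signal, but both genotypes get the same handling, and it wouldn't erase a gap this large. Expect the knockout to lose most or nearly all of the background-subtracted signal.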